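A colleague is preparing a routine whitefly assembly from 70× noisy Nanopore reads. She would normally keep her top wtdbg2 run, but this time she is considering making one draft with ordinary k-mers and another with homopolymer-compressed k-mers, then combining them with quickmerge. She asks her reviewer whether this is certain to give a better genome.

Each run builds its own contigs from the reads, and the two seed types can leave different genes missing and different breaks. Keeping just one can therefore waste sequence and joins. But no, improvement isn't certain, since the gain is known only in one aphid. She should compare BUSCO identifiers and align the drafts, merging only if the weaker adds something real. After polishing the merge and best single draft equally, she should choose the merge if it still leads, duplication is low and reads support its joins, and otherwise choose the single draft.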